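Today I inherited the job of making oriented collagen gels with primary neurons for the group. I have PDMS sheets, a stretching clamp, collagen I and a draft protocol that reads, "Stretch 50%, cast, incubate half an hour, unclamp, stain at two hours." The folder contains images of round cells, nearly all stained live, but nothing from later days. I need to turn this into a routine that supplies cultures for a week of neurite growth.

If I signed off on those images, I could be calling dying cultures healthy. After half an hour the collagen has set, and unclamping then can kill most neurons by day 3, however round and viable they look at two hours. A finished network buckles and probably transmits stress to the cells, although the cause of death is unproven. The same strain released into partly liquid collagen preserves survival and aligns the fibrils. My main correction is therefore when I unclamp.

I will first image labelled collagen to find the earliest release that aligns well once short fibrils appear. I expect about five minutes, since three leaves too few fibrils. Temperature, pH, concentration and batch can all shift this.

Then I will cast as follows.

1. I will coat wells about 0.35 mm deep in 1 mm PDMS with 2 mg/ml dopamine in 10 mM Tris, pH 8.5, for two hours, then rinse and dry them.
2. I will stretch by 30–40%, where alignment has levelled off, at right angles to the fibril direction I want.
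3. I will load ice-cold, neutralized 2.5 mg/ml collagen with 2–4 million cells/ml.
4. I will unclamp after the calibrated hold at room temperature.
5. Only then will I incubate for 30 minutes at 37 °C and add medium.

On day 3 or later, I will compare live/dead staining and a metabolic assay with unstretched controls. Separately, I will measure fibril and neurite angles θ from the intended direction at several depths and average cos(2θ), where zero means no net alignment and one means perfect alignment. Wrinkles would suggest I was late, and random fibrils that I was early.

The evidence for delayed death is qualitative and covers one neuron type at 50% stretch. I cannot assume that a gentler late release is safe, so I will recast anything unclamped after setting.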